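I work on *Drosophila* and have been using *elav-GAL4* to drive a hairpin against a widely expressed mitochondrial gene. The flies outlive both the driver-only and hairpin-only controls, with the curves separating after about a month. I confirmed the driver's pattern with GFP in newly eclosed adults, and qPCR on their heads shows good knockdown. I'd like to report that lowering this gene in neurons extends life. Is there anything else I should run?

A promoter's pattern in young animals need not hold in old ones. In *C. elegans*, for instance, "neuronal" *rab-3* transgenes can start expressing in the intestine around adult day 5. That does not show that your driver drifts, but your checks cover only the start of life. Neither parental control would reveal drift, because neither expresses the driven hairpin.

First, image driver-controlled GFP in young, middle-aged and old flies. Dissect gut, fat body and muscle as well as brain, with equally old GFP-negative flies for autofluorescence.

Second, and most importantly, measure target knockdown in those tissues in old experimental flies against both controls. Expression too faint to see can still silence a gene.

Third, if another tissue shows knockdown, drive the hairpin there directly and repeat the survival assay. A similar extension means that tissue could explain your result, although neurons may contribute. No extension despite verified knockdown favors neurons.

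Name neurons once silencing proves confined across these ages or the alternatives are excluded. For now, write "knockdown in *elav-GAL4*-expressing cells."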